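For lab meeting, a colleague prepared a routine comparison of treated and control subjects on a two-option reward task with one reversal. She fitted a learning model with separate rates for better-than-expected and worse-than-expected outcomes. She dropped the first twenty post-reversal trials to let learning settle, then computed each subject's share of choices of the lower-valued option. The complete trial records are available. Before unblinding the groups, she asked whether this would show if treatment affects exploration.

As it stands, the score cannot answer that question. In the retained trials, the lower-valued option is nearly always the one the subject used to favour. A treatment that strengthened habit would raise the score even if exploration were unchanged. Dropping twenty trials gives values time to adjust, but habit can continue for dozens more. Two learning rates do not solve this either, since they alter how outcomes update values without representing repetition itself.

The analysis should be redone as follows.

1. Determine each subject's favourite from the choices made before reversal, and label it old. Extract both values, Q, as they stood before every choice.

2. Divide the post-reversal trials according to which option had the lower value. Where it was old, calculate the share of old choices, and where it was new, the share of new choices. Show both denominators. Habit and exploration both feed the first share. The second goes against habit, although it has few trials and may capture rapid relearning.

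3. Measure lower-valued choices before reversal, once performance has levelled off. This comparison is especially useful because habit and value are not yet in conflict. A general rise in randomness should be visible both here and later. Extra choices only of old after reversal, particularly runs that continue through losses, suggest habit or slow relearning.

4. Model all trials with a choice trace for each option. Begin at zero and update H ← H + η(c − H), where c is 1 for the chosen option and 0 for the other. Set P(old) = logistic(βΔQ + κΔH), subtracting new from old. Leave η free, because one-trial stickiness cannot capture a slow habit. A smaller β means more randomness, and a larger κ means more habit. Use cross-validation to compare hierarchical models in which groups differ in β, κ or learning rates.

5. Test the whole procedure, which is not an established correction. On the actual schedule, simulate groups that differ in habit alone and groups that differ in randomness alone, and repeat every step. If the two cases cannot be told apart, present a "lower-value choice rate" with both explanations.

Even a clear difference in κ indicates only a reversible choice bias. Claiming insensitivity to outcomes would require a devaluation test.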